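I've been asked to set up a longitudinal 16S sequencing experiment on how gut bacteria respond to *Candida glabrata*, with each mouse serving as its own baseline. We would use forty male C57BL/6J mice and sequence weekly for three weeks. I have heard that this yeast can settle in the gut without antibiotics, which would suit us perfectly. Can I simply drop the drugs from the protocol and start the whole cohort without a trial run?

Drop the antibiotics, but run a small culture pilot before committing the cohort. That is what I'll recommend. Drug effects would muddle every comparison with baseline, and one gavage can give three weeks of carriage without them. However, labs get different results for reasons that aren't known, and some see untreated mice clear the yeast within days to two weeks. The carriage I'm counting on comes from group-housed females at one facility, so both our building and our males need checking. Bacterial 16S profiles won't tell me whether the yeast has gone.

I'll need a few filter-top cages of acclimated, eight-week-old males on standard chow and plain water. On day 0 they get 10⁸ viable wild-type cells of the ATCC 2001 background. Controls get buffered saline and their own cages.

I'll collect pellets from each animal on days 1, 3, 7, 10, 14, 17 and 21, adding the cecum at the end. I shouldn't be encouraged by the first counts, which could be inoculum on its way out.

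The plating matters most, since success may mean just 10³ CFU/g in the cecum. I'll weigh and homogenize everything and always spread some undiluted on chromogenic Candida agar. To get CFU/g, I multiply colonies by dilution factor and homogenate volume, then divide by the product of plated volume and mass in grams. Using 50 mg in 0.5 mL and plating 0.1 mL gives a limit of 100 CFU/g, so I'd be looking for about ten colonies. Duplicate plates will halve that limit.

I'll chart both log CFU/g and the share of mice still positive. If a viable dose disappears despite this plating, I'll believe it. Ampicillin at 1 mg/mL in the water would ordinarily be the first fallback, but it would defeat our purpose.

The forty mice wait until most pilot animals plateau and stay positive through day 21, with clean controls.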